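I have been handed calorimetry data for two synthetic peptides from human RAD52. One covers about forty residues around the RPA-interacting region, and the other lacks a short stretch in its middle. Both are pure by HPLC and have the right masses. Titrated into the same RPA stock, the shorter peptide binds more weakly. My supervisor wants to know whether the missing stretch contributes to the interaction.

A deletion in this part of RAD52 makes me pause. In the whole protein, it can shift the population from open rings toward closed ones, which may hold ssDNA about ten times less tightly and fail to respond to RPA. Gels, intact mass and CD would miss that shift. Not every lab sees the mixture, so with whole proteins I would look for it by high-resolution cation exchange and electron microscopy, then compare open with open.

These samples, though, are short peptides. Neither has the N-terminal domain that builds the ring, so there is no ring population to shift. The ordinary analysis applies.

I will confirm that peptides and RPA were in matched buffer, verify their concentrations and subtract the heats of dilution. Then I will fit both isotherms to a single-site model, inspect the residuals and compare Kd values across replicates. If the difference exceeds the uncertainty, I will report that the stretch contributes to RPA binding by this peptide, either through contacts or by positioning its neighbors.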